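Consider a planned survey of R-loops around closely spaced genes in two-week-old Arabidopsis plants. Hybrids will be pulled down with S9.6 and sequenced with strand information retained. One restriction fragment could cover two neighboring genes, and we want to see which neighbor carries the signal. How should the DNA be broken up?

The antibody captures whole fragments containing a hybrid, so peaks reflect both where hybrids lie and how DNA was cut. Restriction digestion thus leaves most edges at restriction sites. A replacement must reduce that bias while preserving the map. Single-strand specificity alone is insufficient: in Arabidopsis, at 5 U per 100 µl, mung bean nuclease preserves the map closely and S1 does not. Mung bean digestion plus sonication also shortens most peaks, though either step might set their edges. Therefore, digest with mung bean nuclease at that dose overnight at 37 °C, purify, and sonicate to about 250 bp.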